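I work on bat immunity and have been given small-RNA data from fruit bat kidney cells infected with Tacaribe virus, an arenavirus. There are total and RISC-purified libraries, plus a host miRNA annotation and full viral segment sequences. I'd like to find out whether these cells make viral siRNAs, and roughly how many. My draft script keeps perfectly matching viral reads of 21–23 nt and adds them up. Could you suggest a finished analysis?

Look at your dominant reads before adding anything up. In the related virus LCMV, segment 5′ ends give rise to plentiful 20-nt RNAs with an untemplated G. They seem not to need Dicer, remain after RISC purification, and tail into the siRNA size range. That evidence comes from one virus, so yours needs checking, and perfect matching would either drop such reads or count them unnoticed if your reference includes the G.

Remap 18–32-nt reads locally against bat and virus, counting multimappers once. Allow up to three soft-clipped bases and measure the full read length. Sort viral reads by abundance, noting position, strand and added bases. At all four segment ends, look for an extra 5′ G, recorded as a final C on reverse alignments.

If that class exists, tally it apart. Leave the other terminal reads in, since they may include many of your siRNAs. Express 21–23-nt counts per million bat miRNA reads, both with and without the class. Unless both strands peak near 22 nt, claim only candidate siRNA-sized reads.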